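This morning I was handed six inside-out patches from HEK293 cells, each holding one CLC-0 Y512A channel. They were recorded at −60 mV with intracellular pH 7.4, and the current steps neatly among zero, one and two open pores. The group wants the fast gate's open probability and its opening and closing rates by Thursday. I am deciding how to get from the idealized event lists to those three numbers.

I should first delete every zero-current event longer than five fast closed-time constants, about 50 ms, along with its time and its entry and exit transitions. The constant comes from the initial straight portion of the semilog cumulative zero-current dwell distribution. Although Y512A suppresses inactivation, its slow gate still shuts roughly once a second here. Some closures last under 200 ms and resemble long fast closures, so trimming only obvious gaps would leave open probability and opening rate too low. C212S looks much cleaner for future patches, though evidence is limited, so I would check its dwell distribution too.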